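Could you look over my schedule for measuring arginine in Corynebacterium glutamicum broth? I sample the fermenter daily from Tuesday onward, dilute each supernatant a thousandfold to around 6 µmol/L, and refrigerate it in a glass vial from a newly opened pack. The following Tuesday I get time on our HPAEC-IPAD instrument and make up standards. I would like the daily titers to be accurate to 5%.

Switch samples, standards and blanks to polypropylene. Unwashed glass can add a peak under early-eluting arginine that grows from roughly 0.5 to 2.5 µmol/L over a refrigerated week. Fresh standards miss that growth, so your oldest titer could read over 2 mmol/L high after multiplying by the dilution.

Evidence for those sizes is limited, so inject water from both vial types, fresh and after seven cold days. Express the peak as apparent arginine, b. Your 5% goal requires an in-vial concentration above 20b, meaning b below 0.3 µmol/L.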